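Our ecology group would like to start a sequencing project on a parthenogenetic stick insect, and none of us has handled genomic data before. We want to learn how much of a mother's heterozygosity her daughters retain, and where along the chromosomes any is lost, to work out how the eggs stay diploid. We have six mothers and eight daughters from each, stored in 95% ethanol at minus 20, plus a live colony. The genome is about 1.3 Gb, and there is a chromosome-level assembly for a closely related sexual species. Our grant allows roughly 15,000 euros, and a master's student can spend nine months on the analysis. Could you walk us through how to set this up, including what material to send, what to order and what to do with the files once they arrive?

I'd sequence all 54 whole genomes. Send legs in ethanol for extraction, trialling four first. Order 150-base paired-end Illumina reads, 30x for mothers and 15x for daughters. That's about 1.2 terabases, roughly 7,000 to 11,000 euros, but get quotes.

Arrange cluster access and a bioinformatics adviser. Sequence the mothers first to check ploidy, heterozygosity and mapping to the relative's assembly. If mapping is poor, assemble a colony female using PacBio HiFi.

Trim with fastp, align with BWA-MEM, mark duplicates and call variants with bcftools. Exclude repeats and unusually deep sites, then plot each daughter's retention of maternal heterozygosity along chromosomes. Apparent losses covering only a few neighbouring variants can be genotyping errors, so count them only if independently confirmed, for example by Sanger sequencing.

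Near-complete retention suggests apomixis or premeiotic doubling, although central fusion without recombination looks similar. Loss far from centromeres suggests central fusion, loss around them terminal fusion, and complete loss gamete duplication.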